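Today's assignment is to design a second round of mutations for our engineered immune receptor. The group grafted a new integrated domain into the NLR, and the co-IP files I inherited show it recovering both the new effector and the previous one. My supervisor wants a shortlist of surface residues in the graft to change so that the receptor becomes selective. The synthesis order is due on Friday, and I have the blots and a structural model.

Before picking residues, I need to know whether there is anything to fix. These blots used the full receptor, so they do not place the previous effector on the graft. If it rides on the retained regions, I could mutate the graft indefinitely, keep the band and ruin the binding we wanted.

Friday's order should therefore be for the receptor with its domain removed and the neighbouring regions joined. I will pull it down next to the original and engineered versions, testing both effectors at matched abundance. I will also check the purified graft against each by analytical gel filtration.

The deciding test is cell death with the helper, with controls leaving out helper or effector. If only the new effector triggers it, we already have selectivity. An old band that outlasts deletion, with no detectable graft binding, would need no redesign, although I could not exclude a faint graft contact. I will draw up the shortlist if the previous effector actually binds the graft and activates the receptor.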